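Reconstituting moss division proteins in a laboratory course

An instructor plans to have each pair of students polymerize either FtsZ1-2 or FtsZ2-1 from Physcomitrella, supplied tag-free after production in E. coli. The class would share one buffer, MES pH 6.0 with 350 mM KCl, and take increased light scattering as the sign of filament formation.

Both recombinant proteins precipitate in such a buffer, since acidic or neutral pH and higher salt make them aggregate. The class would be watching clumps scatter light.

Prepare the stocks in low-salt, sodium-free glycine at pH 9.5–10.5 with 5% glycerol. Replace the shared buffer with 37.5 mM glycine pH 10, 100 mM KCl, 5 mM MgCl₂ and 5% glycerol. Have students combine 7.5 µM protein with 2–5 mM GTP at 25 °C and wait out the lag. Verify by negative-stain electron microscopy that filaments are present with GTP and absent without it.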